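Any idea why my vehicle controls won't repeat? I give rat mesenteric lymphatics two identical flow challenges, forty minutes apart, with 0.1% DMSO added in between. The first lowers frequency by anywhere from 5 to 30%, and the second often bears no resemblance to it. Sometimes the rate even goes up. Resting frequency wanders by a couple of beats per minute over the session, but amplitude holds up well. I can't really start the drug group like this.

Most likely your flow effect is no bigger than the baseline wander. At eight beats per minute, a drift of two is 25%. Count five minutes of flow against five-minute baselines immediately before and after, hold temperature steady, and use a stronger gradient at constant mean pressure, such as 5/1 against 3/3 cmH₂O. Segments with three or four valves often barely respond even then, probably from low shear. Try two-valve segments, or enhance the response with 1 mM luminal L-arginine, unless you're testing an inhibitor it competes with, such as L-NAME.

Next I'd suspect inconsistent delivery. A bubble or partly blocked tip changes both flow and vessel pressure, and a pressure rise can increase the rate. Flush the lines, match the pipettes and measure flow during each challenge.

To separate these, run two challenges plus a sham without DMSO. A sham that changes as much indicates noise, while differing flows indicate plumbing. Suspect DMSO only if these runs repeat well. If pairing remains unreliable, use single challenges in randomised groups.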